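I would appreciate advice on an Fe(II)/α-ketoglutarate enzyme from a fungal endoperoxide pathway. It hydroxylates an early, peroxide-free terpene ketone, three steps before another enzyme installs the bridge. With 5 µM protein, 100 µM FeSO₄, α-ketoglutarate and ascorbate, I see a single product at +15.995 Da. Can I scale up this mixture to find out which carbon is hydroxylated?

Yes, scale it up with the iron included. Supplementation is a concern when an enzyme may make an endoperoxide, since free Fe(II) can cleave the O–O bond and produce an isomer of unchanged mass. Your reaction turns a peroxide-free ketone into an alcohol, so neither compound has that bond. Keep the concentrations, aerate the larger volume well, and include a small control without enzyme. Follow conversion by LC-MS, extract and purify the product, and locate the hydroxyl by comparing its COSY, HSQC and HMBC spectra with those of the substrate.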